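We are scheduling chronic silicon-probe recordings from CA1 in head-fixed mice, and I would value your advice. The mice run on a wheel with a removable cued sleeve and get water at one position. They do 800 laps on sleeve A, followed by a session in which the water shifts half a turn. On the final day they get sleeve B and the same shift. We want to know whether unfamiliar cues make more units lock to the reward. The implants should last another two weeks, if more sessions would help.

Use those weeks to bring sleeve B up to sleeve A's lap count, then repeat the reward shift. As scheduled, B is both unfamiliar and second, and recording spikes does nothing to separate the two. A second environment with the same task can leave CA1 mostly goal-referenced even after the cues are well learned.

Finish the A baseline before any mouse touches B, since returning to A may not recover it. Reverse the sleeve order in half the mice. Keep some additional animals on their first sleeve and shift their reward on the same days, which shows what time and repeated shifts do alone.

Compare each mouse's goal-referenced, space-referenced and intermediate fractions at baseline, first exposure and matched experience, without pooling the two trained conditions. A goal fraction that rises and then subsides points to novelty. One that remains above baseline and controls points to history.

Treat either outcome as possible on your wheel. Persistence has only slim support, from tactile belts, while in virtual reality spatial coding can survive with little added goal referencing. Nobody knows why labs differ.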